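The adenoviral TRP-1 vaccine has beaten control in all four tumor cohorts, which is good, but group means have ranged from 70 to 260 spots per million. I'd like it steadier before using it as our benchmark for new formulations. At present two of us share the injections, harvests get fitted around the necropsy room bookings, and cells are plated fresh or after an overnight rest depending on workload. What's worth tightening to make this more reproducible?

Fix the fresh versus rested plating first. Resting changes both which cells survive and how well they respond, so mixing the two could explain much of your spread. I'd plate everything fresh, within about four hours of harvest, at a fixed viable count such as 250,000 per well in triplicate. If your workload makes that unrealistic, always rest for the same period and recount afterward.

Next, fix the interval between vaccination and harvest, since a few days can move you along the response curve. Book the necropsy room first and count backward to the injection date. Around day 14 is reasonable for a single adenoviral dose, unless your own data favor another day. Keep tumor size at vaccination consistent too.

Injections come third. Have one person dose each cohort, or agree on site, needle and volume and each inject half of every group. Use single-use aliquots from one vector lot.

Before running anything, label the existing mouse results by plating method, harvest day and injector. Four cohorts won't prove a cause, but you may see an obvious split. At the next harvest, plate the same spleens both fresh and rested to measure that effect directly. Also freeze a large pool of responding splenocytes and run an aliquot on every plate, keeping peptide lot and reader settings fixed. If that reference moves with the cohort means, the assay is drifting. If it holds steady, look at dosing, timing and spleen handling.

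Your vaccine is working, and some spread will remain with a self-antigen. At 250,000 cells per well, 70 per million is only about 18 spots, so counting noise matters in individual wells. Even after tightening, include the benchmark in every experiment, with six to eight mice, and report new formulations relative to that concurrent arm.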